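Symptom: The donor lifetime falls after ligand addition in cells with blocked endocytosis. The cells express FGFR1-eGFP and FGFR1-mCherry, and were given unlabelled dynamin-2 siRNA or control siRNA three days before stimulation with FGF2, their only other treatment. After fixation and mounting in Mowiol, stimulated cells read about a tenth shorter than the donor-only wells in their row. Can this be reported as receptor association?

Likely cause: This is ordinary FRET, of a size plausible for receptor dimerisation.

A shortened lifetime can mislead when endocytosis is blocked with a fluorescent compound. Dynasore, for example, can remain through fixation and washing and add its own fast decay to the donor's. Here dynamin was depleted with unlabelled siRNA, so no such compound entered the sample. There is no reason to add drug blanks or fit a drug background.

Action: Proceed with the standard analysis.

1. Look over the raw intensity images and mask the cells as usual.
2. Take τD from donor-only wells in the same row, with the same siRNA and ligand treatment, since baselines can vary between rows.
3. Calculate E = 1 − τDA/τD, where τDA is the lifetime with acceptor present. A lifetime one tenth shorter gives 10% efficiency.
4. Compare stimulated and unstimulated wells across independent replicates.

Report a reproducible increase as ligand-induced association. Before attributing it to receptors at the surface, confirm that the knockdown actually stopped FGFR1 internalisation.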